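Why should a well-designed guide RNA fail? The enzyme Cas13 needs its guide beside it to attack messages in the cytoplasm, but guides made from the customary U6 promoter stay mostly in the nucleus. The same sequences work better when produced in an exportable form. The amount that matters is the amount at the place of work.

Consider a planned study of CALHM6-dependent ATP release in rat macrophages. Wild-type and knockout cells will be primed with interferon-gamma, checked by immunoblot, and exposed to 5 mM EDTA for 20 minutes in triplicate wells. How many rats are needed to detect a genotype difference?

Any calculation here would infer an effect from production alone, although undelivered product contributes nothing. CALHM6 corresponds to the guide, and the plasma membrane to the cytoplasm. If the channel stays inside, the expected difference is near zero, and extra animals merely make a misleading negative more precise.

In mouse cells, abundant CALHM6 gives no detectable release under the brief chelation that works for CALHM1, probably because it awaits recruitment to the surface. Rat cells may behave likewise, so sample size should follow a pilot. Beside the EDTA wells, stimulate resting cells for three hours in normal calcium-containing medium with 50 µg/ml poly(I:C) and 100 ng/ml LPS. Keep 1 mM ARL 67156 present throughout to limit ATP breakdown. Subtract inhibitor-only baselines, and calculate numbers from the resulting genotype difference and its variation between rats.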